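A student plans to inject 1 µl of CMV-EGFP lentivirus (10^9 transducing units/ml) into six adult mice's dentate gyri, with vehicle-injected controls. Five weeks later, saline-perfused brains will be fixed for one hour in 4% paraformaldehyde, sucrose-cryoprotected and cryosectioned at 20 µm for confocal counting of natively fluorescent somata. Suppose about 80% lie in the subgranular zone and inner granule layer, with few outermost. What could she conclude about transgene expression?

The first thing I would weigh is whether native fluorescence misses weakly expressing cells. To erase an 80% inner bias, there would have to be a large dim population specifically in the outer layer. EGFP is bright, accumulates over five weeks and generally survives brief fixation and cryosectioning, so a general loss of sensitivity is unlikely to create this pattern. If outer cells are selectively much dimmer, that is itself a difference in expression. Anti-GFP staining of adjacent sections would show whether they express at low levels.

One hour of immersion fixation is also short for a whole brain, and soluble EGFP can leak from underfixed tissue. However, penetration varies over hundreds of micrometres to millimetres, whereas the granule layer is only roughly 60 to 80 µm thick. Its two blades also face opposite ways, so poor fixation should give patchy or regional loss, and would hardly spare the inner edge of both.

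She could reasonably conclude that, with this vector and injection, detectable transgene expression at five weeks is concentrated in the subgranular zone and inner granule layer, with little in the outermost cells. That fits preferential labelling of progenitors and younger granule neurons, which occupy those positions. Location alone does not establish their identity, which needs markers such as doublecortin and NeuN or birth dating. Nor does it show that outer cells were untransduced, since viral access, CMV promoter activity and division of labelled progenitors could each contribute to the distribution.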